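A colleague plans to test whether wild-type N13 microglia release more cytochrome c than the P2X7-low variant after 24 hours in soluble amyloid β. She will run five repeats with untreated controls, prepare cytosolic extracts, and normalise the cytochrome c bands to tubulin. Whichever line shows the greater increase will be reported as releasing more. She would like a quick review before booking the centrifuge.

The controls and replication are sound, but the comparison needs the mitochondrial pellets. In these conditions the wild type loses more from its mitochondria, by something like a third, and still ends up with a little less in its cytosol. Five careful repeats could simply make a backwards ranking look convincing.

She should blot each mitochondrial fraction for cytochrome c and VDAC. If VDAC holds steady with treatment, a reasonable first analysis is to take their ratio and compute 100 × (1 − treated/untreated) separately for each line. The result should be described as percentage loss, since breakdown or slower synthesis may contribute.

Much more cytochrome c also pellets from wild-type medium. That probably reflects shed microvesicles, but more heavily injured cells could leak protein and shed mitochondrial fragments that sediment at the same speed. A blot of that pellet would be semiquantitative and would not separate the two explanations, so it is optional.

I recommend going ahead with mitochondrial loss as the main comparison and the cytosolic blots as supporting data.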